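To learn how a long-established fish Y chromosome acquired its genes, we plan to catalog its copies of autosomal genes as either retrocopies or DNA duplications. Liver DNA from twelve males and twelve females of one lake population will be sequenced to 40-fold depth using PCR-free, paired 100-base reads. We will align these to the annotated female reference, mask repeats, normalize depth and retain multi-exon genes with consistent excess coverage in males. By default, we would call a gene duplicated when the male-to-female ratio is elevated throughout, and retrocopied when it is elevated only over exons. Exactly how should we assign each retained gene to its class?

I start with the expected signal. One Y copy added to two autosomal copies gives a male-to-female ratio of 1.5. With twelve fish per sex at 40-fold depth, sampling noise is small, and PCR-free libraries and repeat masking deal with most coverage bias.

But that ratio assumes the Y reads align to the autosomal parent, and this Y is old. After a DNA duplication, introns accumulate substitutions, indels and transposons, while selection preserves the exons of a functional copy. Eventually, 100-base intronic reads stop mapping although exonic reads still do. I would then see about 1.5 over exons and 1.0 over introns, exactly the pattern assigned to a retrocopy. All twelve males would agree, and the error would fall hardest on the oldest duplicates, distorting the very history I want to recover. Looser alignment would not rescue introns that have been largely replaced.

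I therefore need evidence of what lies next to each exon on the Y itself. A retrocopy joins one exon directly to the next, whereas a DNA duplicate retains intervening sequence, however diverged. A single Y copy has about 20-fold coverage per male, or 240-fold pooled, which should support local assembly across those boundaries. Because the libraries come from DNA, liver transcripts are an unlikely source of spliced junctions, and the females will expose retrocopies that are not Y-linked.

The default carries too high a risk of calling old duplicates retrocopies, so I would use depth only to nominate genes. For each, I would assemble from the raw male reads, including unmapped reads and mates, seeding with exonic k-mers found consistently in males and absent from females. I would call a retrocopy when the male-specific sequence joins exons directly where the parent has introns, ideally at two or more junctions. I would call a DNA duplication when exons carrying Y-specific variants continue into intronic sequence at the parent's internal splice boundaries, even if that sequence no longer aligns. Genes showing both structures on separate copies get both labels, and those with neither remain unclassified, whatever their coverage profile.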